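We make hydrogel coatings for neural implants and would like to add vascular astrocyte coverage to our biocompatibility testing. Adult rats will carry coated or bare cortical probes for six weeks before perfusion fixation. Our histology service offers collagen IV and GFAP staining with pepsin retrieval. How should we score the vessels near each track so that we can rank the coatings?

Arrange an additional vessel label before the perfusions. In rat brain fixed this way, thickly GFAP-wrapped segments frequently stain poorly for collagen IV, with or without injury and despite pepsin. Scoring only collagen outlines would undercount wrapping and could reorder your coatings.

1. Try a cold-perfused fluorescent dextran–acrylamide cast. Be cautious with substitutes, because in mice tomato lectin can leave many vessels unlabeled and fluorescent gelatin can shrink the GFAP-positive area.
2. Validate it first, since the evidence is sparse and does not cover implants. The processed cast must remain continuous through GFAP-dense vessels beside the track, and GFAP must match implanted controls fixed conventionally.
3. Segment vessels from the cast, without using GFAP to join fragments.
4. Derive a contact distance from the spacing between the cast and plainly apposed processes, and use it for all coatings.
5. Score each rat as the percentage of total vessel surface within that distance of GFAP.

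Rank coatings on those scores. Rescoring only collagen-positive segments will show whether the standard service would have misled you.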